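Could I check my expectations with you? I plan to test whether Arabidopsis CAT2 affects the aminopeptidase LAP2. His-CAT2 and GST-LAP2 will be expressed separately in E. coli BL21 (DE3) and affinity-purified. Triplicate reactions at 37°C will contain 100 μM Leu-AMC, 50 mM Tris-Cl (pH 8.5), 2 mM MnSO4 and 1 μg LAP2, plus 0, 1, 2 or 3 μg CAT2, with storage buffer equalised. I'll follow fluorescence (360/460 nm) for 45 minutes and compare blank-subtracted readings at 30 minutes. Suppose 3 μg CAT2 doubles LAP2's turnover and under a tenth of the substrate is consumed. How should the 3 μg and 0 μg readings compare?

I start by picturing LAP2 as it leaves cold storage buffer and meets warm, alkaline buffer containing manganese. These conditions suit a plant leucine aminopeptidase, and I would expect it to stay active for 30 minutes. It may spend the first few minutes warming, loading metal and encountering CAT2. A lag shared by both reactions largely cancels, whereas slow association with CAT2 would pull the ratio down, though a three-minute delay would only turn 2 into about 1.9. Thereafter, LAP2 always sees more than 90 μM substrate, so its rate should barely change and AMC should accumulate almost linearly.

Next I follow the released AMC, which stays below 10 μM and fluoresces well at this pH. Could catalase haem shade it? Assuming a 100 to 200 μL reaction, 3 μg CAT2 is roughly 0.25 to 0.5 μM subunit, giving an absorbance of a few hundredths at most at these wavelengths. That costs a few percent of the signal, far too little to hide a doubling.

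I also wonder whether the substrate meets another enzyme, since E. coli has aminopeptidases that cleave Leu-AMC and any carryover would rise with the CAT2 dose. To mimic a doubling, that carryover would have to match the activity of a full microgram of LAP2. A well-washed affinity preparation should usually fall well short, and catalase itself neither cleaves this substrate nor fluoresces appreciably here. Including CAT2 plus substrate without LAP2 as the blank at each dose would reveal and subtract any such contribution. In your scenario, moreover, the increase is in LAP2's own turnover.

I therefore expect the blank-subtracted 3 μg reading at 30 minutes to be about twice the 0 μg reading, with about twice the slope over the linear part of the time course.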